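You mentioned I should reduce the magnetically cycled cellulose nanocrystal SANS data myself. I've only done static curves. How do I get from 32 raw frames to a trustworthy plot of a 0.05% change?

Compare each frame with the cycle average of the same run, and do that before any background subtraction. Most static corrections cancel in that ratio, which is what makes 0.05% reachable. I'm assuming your 32 frames are phase bins summed over many field cycles.

First, inspect total detector counts, monitor counts and duration for each frame. Drop files with beam trips or missed triggers. Correct for dead time, then divide by each frame's monitor counts. If the monitor is too noisy at this level, use frame duration, after checking that the beam has no trend with phase. Don't normalize by a beam spot, whose few pixels may have a modulation of their own. Use one mask and beam centre throughout.

Next, integrate in sectors of about ±20° parallel and perpendicular to the field, because alignment moves intensity around the ring and can vanish in a circular average. Choose three to five broad Q bands from the static curve, before seeing the differences. For each band and sector, divide each frame by the 32 frame mean and subtract one.

Carry Poisson errors from the raw counts. A point with 4 million counts has an error of 0.05%, so individual frames may look like noise. Pool field-on and field-off frames, omitting transitions, for which five sigma needs about 200 million counts per state. For a sinusoidal field, fit sine and cosine terms instead, including twice the drive frequency if the field reverses, since alignment ignores its sign.

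Then try to break the result. Odd and even files, and early and late halves, should agree, and their scatter should match your errors. Process a magnet-off run and, ideally, a nonresponsive scatterer with the magnet cycling in exactly the same way, both with the same trigger, frames and beamstop. An equal percentage change at every Q and angle suggests normalization or detector pickup. Some wire detectors also have a frame-locked modulation as large as your signal, which survives removing the mean. Beam leaking past the stop can spread it along the wires into low Q, so it could pass for alignment in one sector. If a control shows it, subtract that control's frame-minus-mean intensity from the sample's in each band and sector, on a common scale, before converting to percentages.

Finally, plot percentage change against phase for both sectors, with the field waveform and control, and add a panel of amplitude against Q. For absolute units, multiply by the calibrated mean intensity before background subtraction.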